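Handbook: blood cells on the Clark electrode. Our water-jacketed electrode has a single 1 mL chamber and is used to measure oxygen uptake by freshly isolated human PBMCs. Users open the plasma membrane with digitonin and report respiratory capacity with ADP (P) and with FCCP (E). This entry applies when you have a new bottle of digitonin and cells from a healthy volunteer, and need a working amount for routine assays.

1. Pick the amount that leaves E and P both high and closest to equal in a whole assay. The customary succinate and ADP titration is biphasic in PBMCs and peaks at an overdose, so use it only to find candidates below the peak.
2. Try 2, 3, 4, 5 and 6 µg/million cells on separate aliquots of at least 5 million cells/mL. Match sample age to routine use, within 24 hours, because older cells tolerate less detergent.
3. Incubate with digitonin, pyruvate and malate for about 15 minutes to allow permeabilization. Add ADP, glutamate and succinate, and record P.
4. Find E with small FCCP additions and no oligomycin, since overshoot or oligomycin can mimic detergent excess.
5. Add rotenone and antimycin A, and deduct the remainder from both rates to remove background consumption.
6. Go higher if E exceeds P, because FCCP enters cells that still exclude ADP. Go lower if E trails P or both decline, because excess affects E first.
7. Repeat with the dose order reversed, since cells age between runs and the suggested range comes from one laboratory.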